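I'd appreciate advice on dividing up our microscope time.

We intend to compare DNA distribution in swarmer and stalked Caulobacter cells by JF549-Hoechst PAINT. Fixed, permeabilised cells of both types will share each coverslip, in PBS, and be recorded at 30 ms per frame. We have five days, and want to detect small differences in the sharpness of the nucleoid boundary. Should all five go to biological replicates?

Day-to-day variation would be most people's concern, but sharing a coverslip exposes both cell types to it equally.

What replication can't fix is a default applied to every sample. When a label works in plain solution, people seldom try another, although its light output may depend on the liquid, probably through effects on its nearby environment. The resulting blur recurs in every replicate.

Your default is PBS. If it costs photons in Caulobacter as it does in fixed E. coli, both boundaries will look softer, and a small difference will be harder to detect. That is only a suspicion in your organism.

Spend the first morning testing it. In E. coli, rhodamine–Hoechst probes are brighter in 100 mM Tris, 100 mM MEA (cysteamine) and 10 mM NaCl at pH 8.0, with similar binding times despite the thiol. JF503 gains most, from about 18 to 12 nm precision, so expect less from JF549. Make the buffer fresh, adjusting pH last, and record the same cells in both media at fixed settings, washing three times between. If unmerged localisations are brighter and more precise, and events no shorter, run all your replicates in it.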